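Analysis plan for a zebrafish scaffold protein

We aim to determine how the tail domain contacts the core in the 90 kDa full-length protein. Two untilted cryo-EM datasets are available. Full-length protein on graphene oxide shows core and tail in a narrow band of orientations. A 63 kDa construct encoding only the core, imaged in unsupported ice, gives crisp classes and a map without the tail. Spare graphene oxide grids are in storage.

We will proceed to tilted collection on the full-length grids. When the same protein looks whole on graphene oxide but shortened in unsupported ice, it is worth first removing the dominant partial classes and reclassifying in 2D to seek an intact minority. Here the unsupported sample was expressed without the tail. Its map matches the construct, and no sorting could recover full-length particles from it.

We will begin with a pilot at 30–35°, because tilting reduces signal and its benefit for proteins of this size varies. After motion correction and local estimation of the contrast transfer function, we will classify the particles in 2D and look for new views with clear secondary structure. Sensible contrast transfer function fits alone will not count as success.

Accepted particles will be refined with the untilted full-length data. We will compare angular coverage, directional resolution and tail density before and after their addition, and check the helix count against prediction. A longer collection will follow only if the map improves. The core map will serve as an independent check on that region.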